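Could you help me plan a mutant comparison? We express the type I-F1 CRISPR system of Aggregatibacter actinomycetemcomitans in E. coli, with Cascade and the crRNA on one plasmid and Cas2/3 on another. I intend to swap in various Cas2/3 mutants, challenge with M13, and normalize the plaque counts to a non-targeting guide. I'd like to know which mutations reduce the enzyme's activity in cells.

Make one more strain, with empty vector in place of your Cas2/3 plasmid, and challenge the whole set with a multicopy plasmid. M13 will mislead you because your Cascade curbs plaque formation on its own. Even dead mutants can seem active, and a non-targeting guide hides this by eliminating binding as well as cutting.

Transform each strain with target and non-target pUC19 in triplicate. BL21-AI induced with 0.1 mM IPTG and 0.2% arabinose is one suitable setup. Hold the host, guide and induction constant. For each strain, divide non-target colonies per microgram by target colonies per microgram.

Expect that ratio to be well above one even in the empty-vector strain. Efficient interference requires Cas2/3, but Cascade supplies part of the effect, so a ratio above one does not show that a mutant works.

Run the empty-vector and wild-type strains beside every batch, and make sure their separation clearly exceeds your replicate spread. Then score the mutants between them, calling one active only if it outperforms empty vector.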